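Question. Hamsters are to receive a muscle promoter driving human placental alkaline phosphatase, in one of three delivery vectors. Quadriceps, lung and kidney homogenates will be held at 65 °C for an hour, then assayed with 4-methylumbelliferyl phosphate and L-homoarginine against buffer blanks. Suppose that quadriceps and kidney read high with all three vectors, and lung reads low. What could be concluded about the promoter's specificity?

Model answer. The design takes a suppressed source of signal to be zero without measuring it. Suppression is seldom total, and what escapes appears in every group, so it can pass for a reproducible finding. In fruit flies, a marker of nerve output sites that should stay dark until genetically activated can stain the same brain region whichever neurons are targeted, possibly because it is expressed unprompted. Examining more brains simply repeats the error.

Here all three groups share the hamster's own phosphatases. Any that withstand heat and inhibitor would raise the reading and suggest that the promoter works outside muscle. Neither buffer nor lung shows how much survives in kidney.

Renal expression is therefore neither established nor excluded. Mouse kidney can keep high endogenous activity under this very treatment, which makes background the first suspect, although hamster needs its own test. Assay organs from several vehicle-treated hamsters alongside the others, compare activity per milligram of protein, and stain reserved tissue with a positive control. If vehicle kidneys read equally high and staining is negative, exclude kidney from the specificity comparison and say why. Claim expression only for an excess over vehicle backed by staining or reporter mRNA.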